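Anything added to an experiment brings bulk along with its special activity. A control that leaves out the whole addition credits the activity with the effects of both.

Concentrated acid and base, fed into opposite sides of a shallow well to switch a surfactant on and off, set up paired vortices. Surface tension seems responsible, yet the vortices persist when no surfactant can form. The feeds themselves stir the well, possibly through differences in density.

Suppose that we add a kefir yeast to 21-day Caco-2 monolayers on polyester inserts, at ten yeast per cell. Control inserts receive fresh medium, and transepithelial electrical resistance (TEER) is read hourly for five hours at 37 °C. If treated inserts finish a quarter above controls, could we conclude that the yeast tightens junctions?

Medium alone omits the yeast's presence along with any action on junctions, much as stopping the feeds would remove more than the surfactant. A rise, like the vortices, may need no special activity.

Live yeast do tend to raise Caco-2 TEER for about six hours, whether harmless or pathogenic, possibly by accumulating on the surface. The rise can conceal opening junctions, so it establishes neither tightening nor an intact barrier. Unlike the chemist, we have no single ingredient to omit, and no correction factor exists, so we change the readout.

1. Reserve TEER for qualifying monolayers and for cell-free treatments.
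2. Include a low dose and a harmless comparison yeast.
3. Add Lucifer Yellow apically at 1 mg/mL with the yeast, and read basal fluorescence at the start and hourly for at least seven hours.
4. Express the fluorescence gain as a percentage of the control gain. Claim tightening only if it is reliably below 100.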